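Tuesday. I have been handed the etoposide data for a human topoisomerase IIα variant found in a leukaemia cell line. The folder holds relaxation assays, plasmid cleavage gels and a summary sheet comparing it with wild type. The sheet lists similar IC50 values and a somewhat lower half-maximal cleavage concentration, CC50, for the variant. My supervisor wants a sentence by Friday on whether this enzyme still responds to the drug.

These numbers arise when someone titrates drug, denatures the trapped enzyme, measures the broken plasmid and finds the concentration halfway up the curve. Halfway up a tiny rise still yields a CC50, possibly a very low one. The IC50 cannot reassure me either, since catalysis can be blocked with little DNA breakage. So the sheet is compatible with resistance.

What I need is the height of each curve. First I'll confirm equal enzyme and DNA, comparable activity without etoposide, and saturation. Then I'll quantify linear and nicked products separately as percentages of input, since etoposide induces both. For each, I'll fit baseline + A × c^h / (CC50^h + c^h), where c is dose and h is slope, giving each protein its own baseline.

My sentence rests on variant A divided by wild-type A, with replicate error. Near one, with potency intact, means sensitive. Around a fifth or less supports resistance, though that is no validated threshold. Smaller losses are partial.

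The precedent is a few bacterial enzymes, so I can't say how common this is in human variants. I'll suggest checking in otherwise identical cells.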